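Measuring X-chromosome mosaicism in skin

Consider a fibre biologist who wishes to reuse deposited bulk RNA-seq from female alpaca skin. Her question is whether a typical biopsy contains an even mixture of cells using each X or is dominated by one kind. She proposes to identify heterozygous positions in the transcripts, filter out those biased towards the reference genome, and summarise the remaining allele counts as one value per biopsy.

The customary analysis equates the X-linked allelic ratio with the cell mixture, which assumes that the imbalance comes from X-inactivation. Yet a few public samples from sheep, cattle and some other mammals are imbalanced on autosomes too, even after reference-bias filtering. The phenomenon is unexplained, and its presence in those species is grounds for checking alpacas. Including such samples would probably exaggerate both skew and its variability.

Each biopsy should therefore serve as its own control. Select the two autosomes that best match the X in size, and use the same variant calling and filters on all three chromosomes. Fold each reference fraction r to x = max(r, 1 − r). Given at least ten SNPs on a chromosome, estimate μ, between 0.5 and 1, by maximum likelihood from the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

A practical rule withholds any biopsy in which either autosomal μ reaches 0.60. Among those left, the biologist should treat an X value of 0.60 or greater as probable skew, with μ approximating the share of the commoner cell population.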